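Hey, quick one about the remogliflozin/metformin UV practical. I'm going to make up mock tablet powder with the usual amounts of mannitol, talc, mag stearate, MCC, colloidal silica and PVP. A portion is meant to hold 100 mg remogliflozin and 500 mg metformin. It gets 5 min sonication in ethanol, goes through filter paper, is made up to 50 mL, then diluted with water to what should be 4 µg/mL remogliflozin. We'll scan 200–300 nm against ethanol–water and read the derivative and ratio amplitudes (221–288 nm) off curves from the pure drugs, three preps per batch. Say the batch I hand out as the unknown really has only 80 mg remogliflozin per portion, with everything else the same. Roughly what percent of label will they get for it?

Let's follow the numbers first. We have 80 mg in 50 mL, or 1.6 mg/mL, and the 500-fold dilution meant to give 4 µg/mL gives us 3.2. Now we ask what is in that cuvette that isn't in our pure standards.

Talc, MCC, silica and magnesium stearate mostly stay on the paper, and any fines are diluted 500-fold. Mannitol barely absorbs here. PVP deserves a closer look, because it dissolves in ethanol, passes the filter and is missing from the blank. Its absorbance tail slopes, so taking a derivative won't cancel it. At a usual binder level, roughly 20–40 mg per portion, we have about 1–1.5 µg/mL in the cuvette. To make the batch look on label, that would have to mimic 0.8 µg/mL of remogliflozin. But PVP absorbs mainly below 220 nm and is very weak by the 230s. We might see some bias in a reading right at 221 nm, but probably a few percent or less further up.

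The other difference is that our sample has to be extracted. Remogliflozin should dissolve readily in ethanol at about 2 mg/mL, especially from loose powder, and rinsing the paper before making up to volume recovers what it holds. Metformin hydrochloride is much less soluble in ethanol and may come out low. However, the zero-crossing and ratio processing is set up to remove metformin's signal whatever its concentration, so a shortfall there wouldn't pull remogliflozin down with it.

So we should expect about 80% of label, with student results roughly in the high 70s to low 80s, clearly distinguishable from a full-strength batch.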